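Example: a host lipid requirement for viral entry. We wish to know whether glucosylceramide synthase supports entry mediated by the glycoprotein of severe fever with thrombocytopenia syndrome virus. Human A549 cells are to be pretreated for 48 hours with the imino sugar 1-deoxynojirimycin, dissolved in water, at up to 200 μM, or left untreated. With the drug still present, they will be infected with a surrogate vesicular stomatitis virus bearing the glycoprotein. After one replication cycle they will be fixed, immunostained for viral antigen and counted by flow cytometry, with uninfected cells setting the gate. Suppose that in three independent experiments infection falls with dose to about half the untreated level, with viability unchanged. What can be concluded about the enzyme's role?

A dose-dependent fall with unchanged viability suggests a real drug effect, but could it come from a different enzyme? Here that is likely. Imino sugars need a hydrophobic substituent, such as the butyl chain of N-butyldeoxynojirimycin, to inhibit glucosylceramide synthase usefully. Unmodified 1-deoxynojirimycin has essentially no activity against it at these concentrations. It does inhibit α-glucosidases, including those that trim N-linked glycans in the endoplasmic reticulum. Two days of treatment could therefore alter the folding or surface abundance of host glycoproteins needed for infection while leaving glucosylceramide synthesis intact. Antigen staining also depends on steps after entry, so the affected stage is unknown.

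The appropriate test uses eliglustat or UGCG knockout with rescue, confirms glycolipid depletion, and includes virus bearing VSV's own glycoprotein to check for effects on replication. The unmodified sugar would serve as a comparator for glucosidase effects.

We can conclude that 1-deoxynojirimycin roughly halves surrogate virus infection, but nothing about the role of glucosylceramide synthase, because the treatment would not have appreciably inhibited it.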